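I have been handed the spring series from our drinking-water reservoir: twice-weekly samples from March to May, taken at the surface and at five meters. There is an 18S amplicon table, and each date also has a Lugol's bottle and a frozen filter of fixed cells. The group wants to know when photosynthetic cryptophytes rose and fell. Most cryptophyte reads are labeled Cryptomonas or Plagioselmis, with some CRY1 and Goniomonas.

Dropping CRY1 and Goniomonas won't give me that curve, because abundant cells without chloroplasts can apparently hide under photosynthetic genus names. I need to build it from cells. I'll label the filters by CARD-FISH (amplified fluorescent probing) with CryptoB, counterstain with DAPI, and score each positive cell for chloroplast autofluorescence, checking that known phototrophs still glow. For each date and depth, I'll plot plastidic cryptophytes divided by all eukaryotes, times eukaryotes per milliliter. Reads get a separate line. Evidence for the hidden cells is thin, so I'll tally aplastidic cells too.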